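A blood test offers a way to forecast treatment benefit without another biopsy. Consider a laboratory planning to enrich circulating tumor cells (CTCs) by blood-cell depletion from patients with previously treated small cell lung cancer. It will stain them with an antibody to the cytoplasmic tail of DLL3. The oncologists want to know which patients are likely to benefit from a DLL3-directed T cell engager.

The score is the number of DLL3-positive CTCs divided by all CTCs, defined as cells that lack leukocyte markers and bear DLL3, epithelial markers or both. For the engager tarlatamab, scores of at least 25% predict response or stable disease. Around three quarters of patients below that threshold progress.

A low score nevertheless falls short of showing that the target is absent. The antibody recognizes the tail, whereas the drug binds the extracellular domain. Tumors can respond when CTCs are abundant and unstained and controls perform correctly. Such cells can lack a normal tail splice variant, a change that likely abolishes staining while preserving the drug's binding site.

Plentiful negative cells therefore call for paired staining of reserved aliquots with tail and validated extracellular antibodies, beside positive and negative cell lines. Extracellular signal alone warrants sequencing the transcript's tail-encoding region and evaluating an antibody matched to the drug's site, with a newly validated cutoff. Two negative stains describe only the sampled cells, making tissue worth considering.

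The laboratory should report "cytoplasmic epitope not detected", treat it as unfavorable, and advise against withholding treatment on that result alone.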